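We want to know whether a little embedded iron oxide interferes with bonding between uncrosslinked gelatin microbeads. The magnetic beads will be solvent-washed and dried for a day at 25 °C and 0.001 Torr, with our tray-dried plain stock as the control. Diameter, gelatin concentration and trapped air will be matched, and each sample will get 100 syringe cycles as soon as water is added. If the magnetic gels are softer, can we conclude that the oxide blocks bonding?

A referee's first thought would be that the filler leaves less gelatin in the sample, but you are matching gelatin concentration. The harder problem is that your groups differ in processing as well as composition, and are judged moments after meeting liquid. Processing can alter how fast a powder wets. At a single early time, particles that are slow to become adhesive look just like particles that adhere poorly.

Only your magnetic beads will experience high vacuum. In plain porcine gelatin beads, that alone slows hydration and gelation under shear, without any warming. The molecular cause isn't known, though the lower stiffness probably comes from shearing beads that aren't yet wet enough to stick. Whether filled beads respond similarly needs checking. If they do, you could get exactly the softness you describe from a harmless oxide, so the conclusion wouldn't follow.

Prepare both kinds side by side, air-drying them for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Time the uptake of a 20 µL droplet on each, expecting about a second for the plain beads. If you keep the vacuum-dried batch, test both powders in triplicate, with and without 60 minutes in water before mixing. A gap that closes with resting points to delayed hydration. Judge the oxide's effect on bonding from the samples that have had the full hour.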